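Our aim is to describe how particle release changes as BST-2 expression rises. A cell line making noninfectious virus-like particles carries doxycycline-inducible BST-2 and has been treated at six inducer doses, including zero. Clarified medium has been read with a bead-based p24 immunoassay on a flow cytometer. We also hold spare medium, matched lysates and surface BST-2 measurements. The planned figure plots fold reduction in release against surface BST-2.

The bead signal arises from both particle-associated and free p24. Rising BST-2 removes particles from the medium but need not remove free antigen, which may supply most of the signal at high doses. The curve could therefore flatten at 5–8-fold while the particle effect climbs to roughly 20–40-fold. Evidence for this gap varies between laboratories, so we will test for it at every dose.

1. We will set aside input aliquots and ultracentrifuge equal volumes through 20% sucrose.
2. We will assay the input, resuspended pellet and all remaining liquid, including the cushion, and convert readings to amounts. Samples whose fractions do not sum to the input will be repeated, since a lost pellet mimics stronger restriction.
3. We will compute f = pellet p24 / input p24 separately for each dose.
4. We will calculate pellet fold reduction, which equals unfractionated fold reduction × f(uninduced) / f(induced). This value, adjusted for cellular Gag, will be plotted against surface BST-2.
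5. We will immunoblot a dilution series of the uninduced pellet and find the dilution matching each induced capsid band. We will also compare Gag processing, because the bead antibodies may recognize the precursor poorly.

The deciding check is whether f falls with induction. If it stays similar, the original curve is adequate. Agreement among replicate wells cannot settle this, because all would share the bias, and no single correction factor will be applied across doses.

Any dose lacking spare medium will be reported as a change in supernatant antigen and marked as a probable lower bound on the particle effect, with no percentage retained. Reading the final curve as particle numbers assumes that induction leaves Gag content per particle about the same.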